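A treatment can change how much signal is generated without changing the thing being studied.

Resazurin estimates cell number through conversion to a fluorescent product. Anti-androgens can raise that fluorescence in hormone-deprived prostate cancer monolayers without adding cells, apparently because each cell converts more dye.

Importazole blocks nuclear import, but can also lower the total amount of a tagged test protein, possibly by hindering its expression. The weak nuclear signal then exaggerates the block. In both cases, the yardstick has moved.

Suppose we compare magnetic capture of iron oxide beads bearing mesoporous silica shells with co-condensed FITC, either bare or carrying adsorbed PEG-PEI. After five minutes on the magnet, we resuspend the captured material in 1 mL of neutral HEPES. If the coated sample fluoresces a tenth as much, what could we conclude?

Here too, the variable under test can reach the reporter and alter its output.

| Treatment | Additional effect | False reading |
|---|---|---|
| Anti-androgen | More signal per cell | Growth |
| Importazole | Less tagged protein | Exaggerated block |
| Coating | Possibly dimmer beads | Poor capture |

Capture could be identical. Despite its positive charge, which suggests brightening, PEG-PEI dims ordinary FITC mesoporous silica roughly 5- to 20-fold, possibly by trapping protons. For magnetic beads this remains a suspicion, so compare both stocks at equal silica concentration. To quantify capture, dissolve the shells overnight in 1 M NaOH, remove the cores, and read against identically treated standards from each formulation.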